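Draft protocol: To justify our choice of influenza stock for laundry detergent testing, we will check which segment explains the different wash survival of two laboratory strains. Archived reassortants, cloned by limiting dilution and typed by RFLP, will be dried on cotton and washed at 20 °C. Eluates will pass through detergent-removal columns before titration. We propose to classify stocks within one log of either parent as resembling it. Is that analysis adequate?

Comments: Detergent toxicity to the assay cells would worry most readers, but the columns deal with that. The weakness is that you group stocks by a sparse genotype and then measure only their survivors. Any such measurement can be dominated by a minority that the label never mentions.

If the parents differ widely, a stock with 20% of the hardier type falls only about 0.7 log below the hardier parent. Your rule would call it similar, and credit its survival to the segments of the sensitive majority.

A share that large is plausible. Dilution-cloned reassortants can contain both parental versions of a segment at levels visible to Sanger sequencing yet missed by RFLP, probably because several particles started the culture. They often have amino acid changes besides. Neither is known to affect your stocks, so build these checks into the analysis.

1. Sequence all segments from the washed stocks' passage and your parents. Inspect raw traces for two alleles at several sites, and list substitutions.
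2. Measure each segment's detection limit with known parental mixtures.
3. Calculate the hidden fraction needed, f = (observed − low)/(high − low), where low and high are the parental surviving fractions on a linear scale. Use the observation's lower confidence bound, and dismiss mixture only if f clearly exceeds the detection limit.
4. Plaque-purify again, then genotype and wash-test several subclones.
5. Name a segment only when survival follows it across verified clones from independent crosses, including the reciprocal genotype where available.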